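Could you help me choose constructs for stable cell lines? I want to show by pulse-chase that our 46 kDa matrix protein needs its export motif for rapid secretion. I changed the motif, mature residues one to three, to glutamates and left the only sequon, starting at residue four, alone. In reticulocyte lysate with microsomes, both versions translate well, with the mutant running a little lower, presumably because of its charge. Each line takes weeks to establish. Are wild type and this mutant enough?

One N-glycan accounts for roughly 2–3 kDa on a gel, so your small shift could mean a missing glycan. Acidic residues between the cleavage site and an adjacent intact sequon can block glycosylation while leaving cleavage normal. Wild type can be glycosylated even though the receptor binds next to the site during translation. Slow secretion of your mutant would then have two possible causes.

First, mutate the acceptor asparagine to glutamine in both plasmids, and make a glutamine version that cannot be cleaved. Translate all five, compare them with and without proteinase K, and run the 26 kDa marker off the gel. If your protected mutant band sits with both cleavable glutamine proteins, below wild type, it is cleaved but unglycosylated. Endo H should then shift wild type alone.

In that case, make lines for the cleavable glutamine pair too. Confirm that the intact-motif member still binds the receptor and is secreted, then use that pair to test the motif.

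The evidence is limited and in vitro, other groups' results vary, and some acidic mutants are glycosylated in cells. Check yours with PNGase F after a transient transfection before committing.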